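To learn how much a protein helps yeast divide in the middle, you delete it and measure where the dividing wall forms. Try that with the anchor Pxl1 while the wall-building enzyme wears a fluorescent tag, and you underestimate its role, because the tag partly rescues the mutant.

Geneticists meet something stranger. One mutant cell-cycle protein reportedly makes a faulty exit from mitosis worse when tagged and better when untagged, for unknown reasons. What connects these is a pattern, in which the means of observation changes the answer.

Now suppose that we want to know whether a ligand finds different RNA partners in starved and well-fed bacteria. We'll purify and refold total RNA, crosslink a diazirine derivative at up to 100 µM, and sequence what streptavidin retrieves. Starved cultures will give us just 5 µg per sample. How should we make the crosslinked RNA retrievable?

Again we need an attachment, and an attachment present during the action can forge contacts of its own. Our ligand takes the place of the yeast protein, and our two RNA pools are the two strains. Sharing a handle needn't cancel its effect. With desthiobiotin the known effect is more background, probably because light traps weak tag or linker contacts. We could miss the partners in both pools and report no difference.

So resist building desthiobiotin in to save material. It can drown the true target even when the probe passes a competition test. Crosslink with a little alkyne instead, and then click on the tag as its azide, for an hour at 37 °C. You may lose half, and you should accept that. For each growth condition, sequence triplicates against a matched probe with no ligand.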